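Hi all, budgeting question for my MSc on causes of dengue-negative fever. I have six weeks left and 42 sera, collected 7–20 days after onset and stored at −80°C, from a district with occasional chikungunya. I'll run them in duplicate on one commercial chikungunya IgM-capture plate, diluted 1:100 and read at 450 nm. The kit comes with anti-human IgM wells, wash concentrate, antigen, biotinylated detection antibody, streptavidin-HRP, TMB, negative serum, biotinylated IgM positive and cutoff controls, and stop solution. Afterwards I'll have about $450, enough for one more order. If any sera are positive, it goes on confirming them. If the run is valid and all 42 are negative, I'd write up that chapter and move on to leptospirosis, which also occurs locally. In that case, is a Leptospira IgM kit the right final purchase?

With chikungunya only occasional in the district, 42 negatives would be believable, but I need to know what they would rest on before spending the last order. Sampling too early is an unlikely explanation, since IgM is usually detectable by days 7 to 20. Storage at −80°C preserves it, 1:100 is a typical dilution, and the capture format limits competition from IgG.

What would a valid run prove, though? A patient's IgM gives a signal only if it is captured, binds the viral antigen, and that antigen binds the biotinylated detection antibody. The positive and cutoff controls, as described, are IgM that already carries biotin. They can stick to the wells and recruit streptavidin-HRP with no antigen or detection antibody involved. So they test the coating, conjugate and TMB, while skipping both reagents specific to chikungunya. If either were inactive or left out, the controls could pass and every patient would read negative. The negative serum would look the same either way.

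I have no evidence that those reagents are bad, but this plate could not distinguish that failure from a true zero, and the chapter would depend on the distinction. A known chikungunya IgM positive human serum would test the whole chain. The duplicates take 84 of 96 wells, so even with the three kit controls in duplicate there are six left. Including it now should cost almost nothing, whereas checking later could require another plate.

Leptospirosis is a sensible next target, since it occurs locally and these sampling times suit IgM testing. Still, I'm confident that kit validity alone is too little to release the money. I'd ask a reference or hospital laboratory for a small aliquot of confirmed chikungunya IgM positive serum and run it on the same plate at 1:100. If it reacts and all 42 are negative, I'd buy the Leptospira kit. If it fails, I'd keep the $450 for repeating the chikungunya test.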